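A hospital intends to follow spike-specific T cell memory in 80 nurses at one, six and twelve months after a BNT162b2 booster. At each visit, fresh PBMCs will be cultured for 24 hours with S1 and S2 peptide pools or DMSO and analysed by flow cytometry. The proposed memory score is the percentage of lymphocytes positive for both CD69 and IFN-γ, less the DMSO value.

**1. Which cells will this score count?**

It will count specific T cells along with bystanders such as MAIT, γδ T and NK cells. By 24 hours, these bystanders, whose activation needs IFN-γ receptor signalling, form the majority of IFN-γ producers.

**2. Why don't DMSO and CD69 correct this?**

The bystander response arises only with peptide, and activated MAIT cells carry CD69 too.

**3. What should the hospital change?**

If 24 hours is unavoidable, it can gate CD3+ cells and drop TCRγδ+ and Vα7.2+ CD161-high cells before scoring CD4 and CD8 responses. Otherwise, it should stimulate for eight hours at every visit, when only conventional T cells make IFN-γ.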